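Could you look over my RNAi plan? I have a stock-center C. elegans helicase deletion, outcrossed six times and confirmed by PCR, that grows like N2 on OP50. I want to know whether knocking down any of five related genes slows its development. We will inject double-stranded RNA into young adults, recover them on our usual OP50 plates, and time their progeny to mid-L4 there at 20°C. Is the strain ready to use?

Yes, go ahead. Healthy-looking stocks can mislead when RNAi requires a move to HT115, because that food alone can expose a background mutation, such as the copper-importer defect in RB2355. That calls for checking lines against an independent allele on HT115 free of even 1% OP50.

Your worms receive RNA by injection and eat OP50 throughout, so your growth check already covers the assay diet. Inject mutant and N2 in parallel, include control RNA injections, and compare each knockdown with its own genotype's control. Confirm interactions with a second allele as usual.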